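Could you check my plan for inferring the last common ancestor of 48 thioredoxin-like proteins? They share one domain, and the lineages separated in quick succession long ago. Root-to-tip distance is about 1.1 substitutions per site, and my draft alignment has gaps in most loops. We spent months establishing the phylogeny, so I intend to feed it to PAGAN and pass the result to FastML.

Keep that phylogeny for FastML, but change the alignment step. In deep, gappy, star-like families, even a correct guide tree can make PAGAN's root ancestor considerably worse while improving most other nodes. Clustal Omega shares this behaviour, and the cause is unknown.

Build your main alignment with MAFFT L-INS-i, using `mafft --localpair --maxiterate 1000`. It tends to recover the deepest ancestors better than phylogeny-aware programs do. Build a second with PRANK and supply your phylogeny, because PRANK does benefit from it. If you also run PAGAN, let it make its own guide tree.

Give each untrimmed alignment to FastML with your trusted tree, choosing marginal reconstruction and likelihood-based indel inference. Mark positions where the roots disagree as uncertain. Distrust a root much longer than the others or your modern proteins, since splitting homologous residues across columns probably creates spurious ancestral residues.

This advice rests on idealised simulations. To test it for your family, simulate sequences along your phylogeny and see which pipeline best recovers the known root.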